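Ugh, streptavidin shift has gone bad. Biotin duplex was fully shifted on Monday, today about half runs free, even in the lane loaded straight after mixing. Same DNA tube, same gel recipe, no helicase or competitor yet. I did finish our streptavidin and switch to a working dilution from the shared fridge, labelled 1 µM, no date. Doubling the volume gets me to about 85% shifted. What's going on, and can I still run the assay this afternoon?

The shared dilution almost certainly has less active streptavidin than its label says, and yes, you can probably run this afternoon. It is the one thing you changed, and getting more shift with more volume is what you'd expect if binding sites are limiting. Old dilute stocks lose protein to the tube wall or to microbial growth. It could also have picked up free biotin, or the 1 µM could mean monomer, which is only 250 nM tetramer.

The best fix is to make a fresh dilution from powder or a borrowed, dated concentrate. Keep your DNA at the assay concentration and try 0, 1, 2, 4 and 8 times Monday's nominal amount, with the suspect tube alongside if you have lanes. Give binding 10 to 15 minutes at room temperature, then run your usual gel. Find the lowest amount that shifts at least 95% and use two to four times that. Add the DNA to the streptavidin, since limiting protein encourages several duplexes to share one tetramer.

If the shared tube is all you have and it isn't cloudy, do the same titration. I'd expect three to four times your original volume to get close to a full shift. Match the added buffer across reactions, and treat today as a pilot to repeat with a known stock. I wouldn't settle for 85%, because the unbound DNA will look like displacement or bypass.

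If your assay uses a free biotin trap, add it only after the complex has formed, and keep it in large excess over binding sites, of which there are four per tetramer. Carry a no-enzyme control through the full incubation. In the unlikely event that fresh streptavidin also fails, remake the binding buffer in case biotin got into it, then try a fresh DNA aliquot.

When the replacement arrives, freeze small aliquots at 1 mg/mL or more, labelled with the date and tetramer concentration.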